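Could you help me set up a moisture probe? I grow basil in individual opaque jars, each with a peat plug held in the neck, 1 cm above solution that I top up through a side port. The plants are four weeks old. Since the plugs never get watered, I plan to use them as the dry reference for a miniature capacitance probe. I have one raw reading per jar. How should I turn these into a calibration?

First look through each port at the roots crossing the gap, leaving the plug seated so that you don't pull them together. A wet strand of only three roots can draw up enough solution to maintain over 70% water by volume. Plugs that were dry before their roots reached the liquid may now be nearly saturated, which would ruin your dry reference.

Label each jar as unconnected, crossed by separate roots, or joined by a continuous wet bundle, and note its gap and plug height. Take probe readings in place from several of each kind. Then remove those plugs, trim off shoots and hanging roots, and weigh before and after oven drying. Calibrate against percent water, which is 100 × grams lost / plug volume in cubic centimetres. Include newly transplanted and deliberately dried plugs to cover the low end, and report counts and moisture for each kind separately.

Treat 70% as a rough guide, since its support is slight and does not come from basil. Splitting a few strands and comparing readings with intact jars will test the explanation.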